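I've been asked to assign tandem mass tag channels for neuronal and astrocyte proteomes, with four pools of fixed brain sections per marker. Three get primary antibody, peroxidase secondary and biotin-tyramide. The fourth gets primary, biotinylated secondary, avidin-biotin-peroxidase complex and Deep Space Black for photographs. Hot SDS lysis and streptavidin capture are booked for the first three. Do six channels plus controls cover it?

A sample dropped after staining makes me pause, since chemically anchored labels often withstand rough handling. Tyramide-labeled sections still make usable replicates after this very stain, probably because hot SDS removes avidin while the biotin stays attached. Omitting those would sacrifice precision.

That depends on the label having been deposited in the first place. My fourth pool never sees tyramide. Its added biotin is on the detection reagents, so the surrounding cell proteins have no tag for lysis to uncover. It can't replicate the other three.

I'll assign six randomized channels plus controls, and keep the fourth pools for pictures.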